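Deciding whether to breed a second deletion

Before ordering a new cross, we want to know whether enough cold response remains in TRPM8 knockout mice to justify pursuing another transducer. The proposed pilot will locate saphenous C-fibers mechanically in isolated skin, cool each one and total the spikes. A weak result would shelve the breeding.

Finding units mechanically and then cooling them can miss mechanosensitive fibers with roughly threefold stronger responses, which could wrongly shelve the cross.

1. Search the same filaments mechanically and with non-contact ice at 33–35°C, because ice finds fibers that probing misses.
2. Cool strong units from 34°C and 30°C, counterbalanced, to learn whether samples from the cooler baseline need repeating.
3. Take prevalence only from the mechanical sample, as ice preselects responders.
4. If ice adds fibers, weigh them in the breeding decision and try both searches in every genotype.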